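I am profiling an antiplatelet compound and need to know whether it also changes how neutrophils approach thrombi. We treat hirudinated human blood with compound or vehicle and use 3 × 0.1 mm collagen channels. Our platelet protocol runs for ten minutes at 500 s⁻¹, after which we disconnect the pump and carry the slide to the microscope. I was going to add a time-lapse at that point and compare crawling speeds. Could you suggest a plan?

Move the pump to the microscope and record during blood perfusion. Once flow stops, even untreated neutrophils slow and lose their upstream bias, probably because attractant release depends on continued thrombus growth. Your compound could seem inactive because the vehicle sample has no direction left to lose.

Coat with 0.2 mg/mL fibrillar collagen. Use blood under three hours old, labeled directly with 1 µM DiOC6 and 2 µg/mL Hoechst. Lower the shear to 100 s⁻¹, since cells mostly roll at 500 s⁻¹. Each channel then needs 30 µL/min, or 0.9 mL plus dead volume. Film from minute ten to minute thirty without rinsing.

Make direction your main readout, because platelet inhibitors such as aspirin can remove upstream bias while leaving speed intact. For crawling cells, measure step angles, speed and distance to thrombus edges, updating the outlines over time. Compare each donor's distances with equally many random tracks matched for length and speed in the same field.

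Require upstream movement in vehicle runs, and keep stopped flow as a separate negative control.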